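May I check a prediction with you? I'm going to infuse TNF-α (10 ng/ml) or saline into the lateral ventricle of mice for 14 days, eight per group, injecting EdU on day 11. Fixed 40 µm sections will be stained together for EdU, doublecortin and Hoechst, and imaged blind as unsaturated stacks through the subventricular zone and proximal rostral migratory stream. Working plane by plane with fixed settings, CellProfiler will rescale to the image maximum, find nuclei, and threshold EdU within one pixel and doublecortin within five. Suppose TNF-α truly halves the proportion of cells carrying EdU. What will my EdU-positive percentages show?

What catches my eye is that the subventricular zone and migratory stream have tightly packed nuclei, and you're assigning signal to them automatically. Some neighbours will be merged, some nuclei split, and an unlabelled cell will occasionally borrow signal from a labelled one. Could that hide a halving?

The five-pixel margin is the most prone to borrowing, but that applies to doublecortin and doesn't enter the overall EdU percentage. EdU is bright and nuclear, and a one-pixel margin collects little from next door. The errors that remain should mostly scale with the number of labelled cells, since half as many positive nuclei give roughly half as many chances for spillover. As a rough illustration, if true values of 20% and 10% were each inflated by a tenth, you would read 22% and 11%, and the ratio would survive. Counting a nucleus in several planes likewise adds to both numerator and denominator in both groups.

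Rescaling to the maximum works as long as a real EdU-positive nucleus sets that maximum. Three days after a pulse, these regions should contain plenty of labelled cells even after a halving, and having fewer of them doesn't make the brightest much dimmer. The effective threshold should therefore be similar in the two groups.

To erase the effect, you would need a large background of false positives or a marked difference in segmentation between treatments. With sections stained together, unsaturated images and fixed settings, nothing here points to either.

So I expect the TNF-α mice to show about half the EdU-positive percentage of the saline mice. The absolute values may differ somewhat from a careful manual count, and animal variation will keep the ratio from being exactly 0.5. Pool the counts into one percentage per mouse and compare the eight with the eight.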